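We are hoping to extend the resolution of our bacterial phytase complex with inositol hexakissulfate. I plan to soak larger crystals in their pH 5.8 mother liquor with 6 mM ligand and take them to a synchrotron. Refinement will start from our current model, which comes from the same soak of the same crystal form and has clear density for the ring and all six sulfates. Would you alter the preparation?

I would keep it. A more acidic soak is worth considering when a sulfated mimic inhibits poorly at the growth pH, as happens with E. coli AppA. Your existing map shows the entire ligand after this very treatment, so you have no binding problem to solve, and changing the pH could cost you resolution.

Give the larger crystals a little longer for diffusion, retain the ligand during cryoprotection, and inspect the new omit map as usual. Use your pH 5.8 mother liquor with 6 mM ligand again.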